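How far can I trust a marker once the cells' circumstances change? Today's reading says that Ly6G, the handle used to deplete mouse neutrophils, is also on many eosinophils in allergically inflamed lung. The antibody probably removes these directly, and their contribution gets assigned to neutrophils.

Then there is CD45, used to discard white cells when searching blood for tumor cells. Some real tumor cells wear it, probably borrowed from leukocyte vesicles, and vanish from the tally. Each rule treats a shared molecule as one lineage's property.

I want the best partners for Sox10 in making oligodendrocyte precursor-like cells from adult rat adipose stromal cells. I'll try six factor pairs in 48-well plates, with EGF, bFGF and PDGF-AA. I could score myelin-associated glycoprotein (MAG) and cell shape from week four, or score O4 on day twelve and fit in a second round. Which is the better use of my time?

O4 would be my Ly6G, with incompletely converted cells swept in like the eosinophils. The CD45 rule loses cells because it excludes, whereas mine would add them. Sox10 alone makes these stromal cells divide and turn O4-positive, though they stay flat and rarely express MAG. Every cocktail contains Sox10, so useless partners could look good. On day twelve I couldn't even recognise a winner, because the first converted cells take three to four weeks.

So I'll take the slower option. MAG sounds too late a marker, but here it comes unusually early, and the starting cells have none. They do have detectable O1, CNPase, MBP and MOG, which rules those out. I'll fix at four and six weeks, set the threshold from vector-only wells, and image whole wells to catch sparse colonies. Each cocktail's score will be its small-bodied, branched, MAG-positive cells per 100 intact nuclei, compared with Sox10 alone.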